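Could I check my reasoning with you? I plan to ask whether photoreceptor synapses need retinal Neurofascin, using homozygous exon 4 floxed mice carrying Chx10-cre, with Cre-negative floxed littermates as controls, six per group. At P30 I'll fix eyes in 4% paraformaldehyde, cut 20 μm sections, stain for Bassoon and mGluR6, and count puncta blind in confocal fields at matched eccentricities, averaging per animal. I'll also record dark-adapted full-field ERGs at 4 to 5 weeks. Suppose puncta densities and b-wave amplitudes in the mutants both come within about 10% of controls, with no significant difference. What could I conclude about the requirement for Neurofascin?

The final numbers depend on a chain that starts with Cre removing both copies of exon 4. Chx10-cre is characteristically mosaic, with coverage varying between animals. Progenitors that escape leave columns of retina containing Neurofascin, although later Cre expression may still delete it in bipolar cells. Tail genotyping reveals none of this.

Those spared cells then pass into both measurements. Bassoon and mGluR6 do not report genotype, so fields matched for eccentricity mix deleted and intact tissue, and the full-field ERG sums both. As a rough illustration, with 70% deletion, complete synapse loss in affected tissue would be obvious. With 40% deletion, a 25% local loss would appear as only 10%. Neighbouring cells supplying Neurofascin could shrink it further. Mosaicism is therefore unlikely to hide a catastrophic defect unless deletion is poor, but could readily hide a meaningful partial one.

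The result would show that these mice have near-normal puncta densities and dark-adapted transmission at this age. It would not establish that Neurofascin is dispensable. That requires staining for Neurofascin in each retina, counting within patches confirmed to lack it, and interpreting each ERG against the fraction deleted. If coverage is poor, a more uniform early retinal driver is needed.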